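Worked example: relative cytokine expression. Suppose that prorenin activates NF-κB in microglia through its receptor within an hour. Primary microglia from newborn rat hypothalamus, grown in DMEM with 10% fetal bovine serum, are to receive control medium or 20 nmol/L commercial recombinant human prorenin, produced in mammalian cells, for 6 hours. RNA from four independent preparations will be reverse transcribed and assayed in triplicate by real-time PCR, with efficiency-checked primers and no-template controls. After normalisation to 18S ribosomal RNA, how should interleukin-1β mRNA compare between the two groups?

I start with the timing. Interleukin-1β is a direct NF-κB target, and its transcript usually rises within a few hours of microglial activation and is still elevated at six, so the sampling time seems suitable.

What else differs between the groups? Only the treated cells receive the protein preparation, so any endotoxin in it would not cancel. I estimate that 20 nmol/L is roughly 1 μg/mL. At a common specification limit of 1 endotoxin unit per microgram, that would allow roughly 0.1 ng/mL lipopolysaccharide, which could stimulate microglia in serum. But that is a ceiling, and mammalian production removes the main bacterial source, so I would expect considerably less. It would also push expression in the same direction as the receptor activation we are assuming. The lot certificate is worth reading, but I see no reason to expect contamination to dominate.

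Does the normalisation cancel properly? Activation could alter ribosomal RNA content, but it would need to rise as much as the cytokine transcript to conceal induction. Over six hours, the large, stable 18S pool should change little, whereas interleukin-1β can readily rise severalfold. With random-primed, suitably diluted cDNA, I would trust it.

I therefore expect interleukin-1β mRNA to be higher in the prorenin group, with a lower ΔCt and a relative expression above one. A severalfold increase is a reasonable rough expectation, although the information given does not fix its size.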